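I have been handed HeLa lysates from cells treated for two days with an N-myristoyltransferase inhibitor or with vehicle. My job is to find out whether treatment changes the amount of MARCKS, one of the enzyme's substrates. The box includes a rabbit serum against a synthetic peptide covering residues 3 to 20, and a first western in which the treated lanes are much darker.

These bands arise from antibody binding, so they reflect recognition as well as amount. A serum against an unmodified N-terminal peptide may barely see myristoylated MARCKS, even denatured and with Gly2 outside the immunogen. I should therefore expect that vehicle lanes could be faint with no difference in abundance. Evidence for this is limited, so I will check by probing dilutions with both this serum and a C-terminal antibody. If only the serum signal rises with treatment, recognition has changed. Either way, I will quantify total MARCKS with the C-terminal antibody.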